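Between stimuli, a fly muscle shows tiny voltage blips, each supposedly one packet of transmitter from its nerve. In hyperexcitable mutants, several packets probably arrive together. Using the average blip as a yardstick then undercounts the packets released per stimulus.

Likewise, purified gene delivery particles can stick together in plain buffer. Light scattering sizes each clump as one oversized particle, unless something such as serum disperses them. Both measurements mistake a group for an individual.

**Exercise.**

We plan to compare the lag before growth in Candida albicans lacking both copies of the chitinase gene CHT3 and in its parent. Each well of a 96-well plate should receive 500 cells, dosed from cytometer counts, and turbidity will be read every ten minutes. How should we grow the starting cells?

**Solution.** The dose assumes one cell per event, but joined units register once, like coincident packets or clumped particles. Here, daughters stay attached because Cht3 normally helps to free them. Mutant wells would receive extra cells, shortening their apparent lag.

Sonication may not disperse these groups, so prevent them. The defect appears in YPD broth at 30°C and 37°C, but has not been seen on nutrient-poor Winge agar at 30°C. Grow both strains on that agar (0.3% yeast extract, 0.2% glucose, 2% agar) for 24 hours, restreak for 14 hours, and harvest directly into PBS. The evidence is qualitative, so confirm mostly single cells and budding pairs before dosing.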